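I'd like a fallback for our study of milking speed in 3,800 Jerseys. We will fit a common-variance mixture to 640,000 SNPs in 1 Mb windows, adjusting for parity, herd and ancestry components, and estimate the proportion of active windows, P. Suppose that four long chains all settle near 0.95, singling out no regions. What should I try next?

Many would blame population structure, but you will already be adjusting for ancestry. I would look at how few observations must arbitrate among so many coefficients. Under those conditions a bundle of irrelevant predictors can win a place, probably by matching accidental patterns.

Each of your windows bundles about 250 SNPs, so 0.95 would be poor evidence that milking speed depends on nearly every region. All four chains can share that bias. The tempting switch to window-specific variances would only strand P near its initial value.

Keep the common variance and re-estimate P on about 50,000 evenly spaced SNPs, with ten expected per active window and starts of 0.04 and 0.4. This works in simulation but can fail with fewer records, so confirm that it retrieves a known P on your Jersey genotypes, thinning further if necessary. Then return to all SNPs with P fixed at the pilot mean, two SNPs expected per active window, and the variance prior recomputed.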